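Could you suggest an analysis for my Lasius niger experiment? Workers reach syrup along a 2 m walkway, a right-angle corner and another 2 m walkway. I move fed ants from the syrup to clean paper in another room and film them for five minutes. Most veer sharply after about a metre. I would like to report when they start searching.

That veer may be the ant taking your corner, which can happen without scent or familiar scenery. Measure each heading from the turning point, check for clustering with a Rayleigh test, and compare the mean's 95% confidence interval with the corner-to-nest bearing. A match supports retracing, so look for search in later segments, where headings scatter. Judge by direction, because switches can come just 40–80% of the way to a corner. This is known from one other species, and your ants will need a compass cue shared by both rooms.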